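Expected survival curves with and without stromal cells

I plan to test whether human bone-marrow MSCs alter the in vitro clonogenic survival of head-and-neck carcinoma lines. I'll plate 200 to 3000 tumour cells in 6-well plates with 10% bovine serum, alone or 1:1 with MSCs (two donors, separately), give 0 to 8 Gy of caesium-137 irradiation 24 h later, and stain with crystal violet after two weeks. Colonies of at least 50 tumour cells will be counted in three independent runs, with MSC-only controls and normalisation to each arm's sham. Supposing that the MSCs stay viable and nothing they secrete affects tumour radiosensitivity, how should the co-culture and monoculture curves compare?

Let's write surviving fraction as colonies per tumour cell plated, divided by that arm's sham plating efficiency. Any constant boost or penalty from MSCs cancels, so we need something that changes with dose.

A feeder effect is one candidate. If we seed more tumour cells at higher doses, we also add more MSCs, and extra growth support could masquerade as protection. But 200 to 3000 MSCs in a well of about 10 cm² is only 20 to 300 per cm², against roughly ten thousand or more in a conventional feeder layer. In 10% serum, we would expect little differential help unless a line clones very poorly. Unirradiated MSCs will multiply, but from such sparse seeding they are also unlikely to crowd out the sham colonies.

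Could MSC colonies inflate our counts? Crystal violet stains them too, but their loose, spindle-shaped growth is normally distinguishable from compact carcinoma colonies. We are scoring tumour cells specifically, and the MSC-only wells show us what to exclude.

We should therefore expect essentially overlapping normalised curves from 0 to 8 Gy, for both donors, even if the raw plating efficiencies differ somewhat.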